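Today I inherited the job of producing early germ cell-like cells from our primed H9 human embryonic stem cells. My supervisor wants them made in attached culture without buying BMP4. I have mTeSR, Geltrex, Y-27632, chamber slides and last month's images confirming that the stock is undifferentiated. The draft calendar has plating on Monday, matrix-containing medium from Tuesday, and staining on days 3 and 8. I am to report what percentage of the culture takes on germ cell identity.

The cells I will be counting arise through induction by their neighbours. Amnion-like cells appear first and probably supply BMP and WNT signals. Whether germ cell-like cells follow depends on when the matrix arrives. Starting on Tuesday would give me epiblast-like cysts or amniotic tissue without them, so the calendar has to change. Adding matrix and withdrawing the ROCK inhibitor must become separate events.

1. On Monday at 08:30, I will coat the slides with 1% Geltrex and leave them at 37°C for at least an hour. I need no gel bed.
2. At 10:30, I will plate single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632 and return them to 37°C.
3. At 12:30, I will gently exchange the medium for mTeSR with 4% (v/v) Geltrex, mixed cold, still containing 10 µM Y-27632. This is the appointment I must protect.
4. On Tuesday at 10:30, I will give fresh overlay without Y-27632, then repeat that feed daily.
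5. I will fix spare chambers to look for ISL1 at 24 hours and SOX17-positive, ISL1-negative cells around 36 hours. A negative control will receive 500 nM LDN193189 for the first two days.
6. On days 3 and 8, I will co-stain TFAP2C, SOX17 and NANOG, since SOX17 alone could mean endoderm. My yield is marker-positive cells divided by all cells.

I expect a few percent on day 3, and roughly a fifth double-positive for TFAP2C and SOX17 on day 8. If smooth, uniform cysts dominate, I will check my recorded times and Geltrex concentration first.

Why timing matters is unresolved, and the best interval has not been finely mapped. As this is our first attempt with this line, I will include 12-hour and 24-hour overlays and let the day 3 marker counts decide.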